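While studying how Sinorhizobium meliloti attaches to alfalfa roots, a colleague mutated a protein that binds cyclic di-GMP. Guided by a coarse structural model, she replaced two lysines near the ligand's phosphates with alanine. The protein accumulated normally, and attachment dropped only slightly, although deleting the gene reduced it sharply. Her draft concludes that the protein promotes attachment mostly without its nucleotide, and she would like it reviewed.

Attachment by a point mutant reflects both the importance of the site and how much function the substitutions leave behind. Nucleotides are held through their bases as well as their phosphates, so her protein may still be occupied inside cells.

Site 1 of E. coli RNA polymerase illustrates the risk. Its traditional allele, β′ R362A R417A K615A ωΔ2–5, spares most of the guanine pocket and causes mild DNA damage sensitivity. The pocket allele, β′ K615A I619A D622A Q623A, nearly mimics having no ppGpp. Whether that design principle carries over to her protein is untested.

I would ask her to list base, sugar and phosphate contacts in the best structure of the active state. She should then remove base hydrogen bonds and packing together with one backbone contact. After checking folding and abundance, she should titrate wild-type and both mutant proteins against labeled nucleotide. Finally, she should repeat the attachment assay with a verified nonbinder. Her conclusion is supported only if that strain still attaches well.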